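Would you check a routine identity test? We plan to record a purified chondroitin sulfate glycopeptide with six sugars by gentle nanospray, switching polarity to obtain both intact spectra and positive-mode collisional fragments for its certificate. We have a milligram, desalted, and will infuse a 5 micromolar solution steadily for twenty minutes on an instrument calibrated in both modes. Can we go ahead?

Dividing acquisition between two modes can cost identifications when signals are faint and brief, because each mode misses whatever passes during the other. In nanoLC of these glycopeptides that cost is usually avoidable. Sulfate is lost extensively in collisions but apparently little in gentle positive ionization, so positive precursors give the count and their fragments give the peptide.

The harm depends on scan time being scarce, however, and you are infusing one abundant compound continuously. A switching cycle takes seconds at most, and the same ions will be waiting for twenty minutes, so nothing can be missed. Go ahead with switching as written. Average the scans for each polarity, confirm the peptide from the positive fragments, and report the sulfate total from the intact mass as usual.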